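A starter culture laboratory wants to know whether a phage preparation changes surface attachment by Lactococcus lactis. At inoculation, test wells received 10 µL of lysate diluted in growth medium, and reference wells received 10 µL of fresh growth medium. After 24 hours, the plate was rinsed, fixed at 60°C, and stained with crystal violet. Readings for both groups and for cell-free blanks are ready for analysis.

Each reading is the sum of background staining, b, and dye held by attached biomass. Let B be the signal from an undisturbed biofilm. If the live preparation multiplies that signal by f, test wells read T = b + fB. If the reference addition multiplies it by g, reference wells read R = b + gB.

Subtracting the blank and dividing gives (T − b) / (R − b) = f/g. The ordinary ratio therefore recovers f only when g equals one.

That condition can fail when the reference is heat-inactivated phage stock, which may itself encourage biofilm. Then g exceeds one, concealing gains and overstating losses. Reports of this vary, so anyone using heated stock should measure g against wells given medium alone.

Here the reference wells received an equal volume of fresh medium, so g is one by definition. The 60°C step came after growth and applied to both groups. The ordinary calculation stands, and the preparation's percentage effect is 100 × (T − R) / (R − b). Compute it within each independent experiment, then summarize across experiments.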